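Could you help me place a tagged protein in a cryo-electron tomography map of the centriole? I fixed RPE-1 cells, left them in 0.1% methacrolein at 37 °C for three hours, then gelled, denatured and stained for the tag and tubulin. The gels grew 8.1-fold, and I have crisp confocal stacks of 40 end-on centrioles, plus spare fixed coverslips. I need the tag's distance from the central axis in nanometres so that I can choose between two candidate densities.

Prepare the spare coverslips with a much shorter methacrolein step before you dock anything. This anchoring works best at about 7–10 minutes. Longer exposure holds dense structures back while the surrounding gel swells, probably by overfixing them. After three hours, expect centrioles to expand only about fivefold. Dividing by 8.1 would make your radius roughly 40% too short and could put the protein in the wrong density.

1. Anchor in 0.1% (v/v) methacrolein at 37 °C for 7–10 minutes, separately from gelation. Remove it at once and give three 5-minute PBS washes.
2. Polymerize for 1 hour at 37 °C in PBS with 12% dimethylacrylamide, 34% sodium acrylate, 10% acrylamide, 0.0001% bisacrylamide, 1% NaCl, and 0.15% each of APS and TEMED.
3. Denature for 1.5 hours at 85 °C in 200 mM SDS, 200 mM NaCl and 50 mM Tris, pH 6.8.
4. Wash, expand, stain, re-expand and measure the gel factor.
5. Measure about 20 end-on tubulin rings at a consistent position along the centriole. Divide their mean diameter by an independently established native diameter for that marker. This local expansion should match the gel factor. Confirm that staining is continuous and that two known concentric structures keep their diameter ratio.
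6. If the factors disagree, try 3, 7, 10 and 20 minutes, since too little anchoring also reduces diameter, and then adjust denaturation. Select for agreement with the gel, even if another condition gives larger rings.
7. Once they agree, halve the tag's ring diameter, divide by the verified factor, and compare that radius with both densities, allowing for antibody size.

The timing rests on limited evidence, so step 5 matters with your fixative and acrylate batch. Avoid rescuing the old stacks with a blanket correction, because the tagged layer may not have been restrained to the same degree as tubulin.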